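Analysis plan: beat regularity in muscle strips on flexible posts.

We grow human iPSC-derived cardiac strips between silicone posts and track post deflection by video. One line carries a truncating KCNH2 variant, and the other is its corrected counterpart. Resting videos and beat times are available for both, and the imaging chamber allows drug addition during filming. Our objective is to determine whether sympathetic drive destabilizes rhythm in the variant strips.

The natural first choice would be to film the strips in isoprenaline. That risks a false negative, because KCNH2 variants can make sympathetic neurons hyperactive, and a bath agonist skips their firing, local release and co-transmitters. It can steady mutant tissue that nerve activation would destabilize. Our primary challenge will therefore be neuronal.

**Organoids.** We will embed 250,000 iPSCs per 50 µL of 1 mg/mL collagen and feed Neurobasal-A with B27, N2 and ascorbate. Days 0–5 require 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. Further additions are 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Batches must express PHOX2B, TH and DBH.

**Groups.** Day-40 organoids will fuse with four-week strips (80% cardiomyocytes, 20% fibroblasts) over six weeks in 1:1 neural and cardiac media. We will compare all-corrected tissues, all-variant tissues, and corrected muscle bearing variant neurons, which isolates the neuronal effect.

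**Primary endpoint.** After filming baseline at calcium titrated to half-maximal contraction, we will add 100 nM atropine against cholinergic input, then 30 µM nicotine. The endpoint is the interbeat interval standard deviation over the first 30 seconds, minus baseline, compared across groups. Later windows could miss a transient response. Trace review will separate extra beats from smooth acceleration.

**Secondary endpoints.** Separate runs will assess 1 µM isoprenaline, pretreatment with 1 µM propranolol, and nicotine rechallenge after 50 µM mexiletine. Irregularity that survives propranolol may still be neuronal. Suppression by mexiletine will identify neither the responsible cell type nor a clinical dose.

**Validity.** Supporting evidence is narrow and comes from rings, so control strips must show nicotine-induced acceleration that propranolol reverses. We will budget for about one-third nonresponders and report them. Neuron-free variant strips will test direct nicotine effects, rechallenge without mexiletine will test desensitization, and voltage recordings will verify suspected afterdepolarizations.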